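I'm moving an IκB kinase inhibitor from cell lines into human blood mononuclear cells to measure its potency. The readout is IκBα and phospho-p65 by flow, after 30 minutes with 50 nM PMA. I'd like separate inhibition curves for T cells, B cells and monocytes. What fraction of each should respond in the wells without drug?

Expect essentially all T and B cells to lose IκBα and gain phospho-p65. You need no ionomycin, because protein kinase C drives this early signal, even though full T cell activation also requires calcium. Build each lymphocyte curve from the whole gate's median against its vehicle control. Counting positive cells would miss responders wherever the histograms overlap.

Monocytes show no robust PMA response here, so run their curve with 100 ng/mL ultrapure LPS. Evidence across donors is thin, so confirm these patterns in a drug-free pilot.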